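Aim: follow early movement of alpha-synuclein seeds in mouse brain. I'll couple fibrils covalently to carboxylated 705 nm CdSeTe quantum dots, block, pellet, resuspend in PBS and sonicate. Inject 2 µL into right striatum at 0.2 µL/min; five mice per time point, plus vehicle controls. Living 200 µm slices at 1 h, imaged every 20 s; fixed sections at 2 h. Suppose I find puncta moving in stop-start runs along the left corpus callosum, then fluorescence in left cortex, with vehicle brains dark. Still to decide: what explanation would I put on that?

I start with the motion. Diffusion or flow along the needle track could spread fluorescence, but neither readily gives directed runs and pauses along fibres in a cut slice. That behaviour suggests motor-driven cargo. The anatomy fits, because some left cortical neurons project through the corpus callosum to the right striatum. At roughly 1–2 µm/s, fast transport covers about 4–7 mm in an hour of movement, so even with uptake and pauses, the earliest cargo could reach the left callosum by one hour and cortex by two.

Next I ask whether I could be watching dots without seeds. Neurons can endocytose nanoparticles, and dark vehicle brains only exclude autofluorescence and injection artefacts. However, free dots would have to supply much of the moving signal to change my reading. The linkage is covalent, sonication mainly breaks fibrils into shorter labelled pieces, and extensive proteolytic release within two hours is unlikely. Pelleting should also deplete unbound dots, provided the spin is not hard enough to sediment them too. Since fibrils bind neuronal membranes and are readily internalized, I expect conjugates to dominate. Spinning blocked dots alone would check the separation, and injecting them would show whether the route is selective for fibrils.

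I also wonder whether cortical signal means transfer between neurons. It need not, since one axon connects the two sites, and two hours leaves little time for release and a second uptake.

My explanation would be that labelled fibril fragments were taken up near the injection and carried across the callosum by fast axonal transport, most likely retrogradely in vesicles towards left cortical cell bodies. That supports early movement of the injected seeds, while trans-synaptic spread and templated aggregation would need separate evidence.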